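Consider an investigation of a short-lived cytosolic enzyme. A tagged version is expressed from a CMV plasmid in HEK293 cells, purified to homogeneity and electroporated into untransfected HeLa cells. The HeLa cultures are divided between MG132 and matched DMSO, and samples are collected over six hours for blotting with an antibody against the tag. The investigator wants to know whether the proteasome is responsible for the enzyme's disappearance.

Inhibitor blots can mislead when the treated cells are making the protein from a transgene. Long, high-dose MG132 can lower the transcript even under a constitutive promoter, so the protein may fall when it was expected to accumulate. Evidence for that effect is limited, but it justifies measuring mRNA in such experiments.

Here, however, the enzyme enters the cells as purified protein. The plasmid served only to manufacture it, and the treated cells contain no transgene or transcript for the drug to affect. The ordinary comparison is therefore valid, and neither transgene RT-qPCR nor a promoter control is needed.

1. Wash the electroporated cells to remove external enzyme, and divide a single pool between treatments so that all cultures start with the same load. Take a time-zero sample.
2. Apply the lowest MG132 concentration that accumulates polyubiquitin, typically within 1–10 µM, alongside matched DMSO. Check viability throughout, since dying cells release protein.
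3. Harvest at several times, such as one, two, four and six hours. Examine the insoluble pellet and medium as well as the soluble lysate, so that aggregation or leakage is not mistaken for degradation.
4. Quantify the tagged band within the linear range of detection, correct for loading, and express each value as a fraction of the starting amount.
5. If the decay is approximately exponential, plot the natural logarithm of that fraction against time. The slope is −k, and the half-life is ln(2)/k. Compare treatments across independent electroporations.
6. Repeat with a more selective inhibitor, such as epoxomicin, because MG132 also inhibits some other proteases.

Read the outcome in the usual way. Slower disappearance with both inhibitors in viable cells supports proteasomal degradation of the delivered enzyme. Unchanged disappearance, despite confirmed inhibition, points towards another route of loss.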